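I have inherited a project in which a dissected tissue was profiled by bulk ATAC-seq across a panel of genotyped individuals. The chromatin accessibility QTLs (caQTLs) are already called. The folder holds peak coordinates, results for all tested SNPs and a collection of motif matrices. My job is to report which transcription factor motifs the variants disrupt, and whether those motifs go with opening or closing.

Most people would start by comparing every caQTL with control SNPs from all peaks. That favors factors active throughout the tissue. A factor confined to one cell type touches few peaks, and its enrichment gets diluted by everything else. Matching on GC content or allele frequency would not repair that, so I need to test one cell type at a time.

1. I will get single-cell ATAC data for this tissue and stage. They only define regions, so unrelated individuals are fine.
2. I will derive region sets by cell type, using topic modeling if differentiation is continuous. After thresholding region probabilities, I will verify accessibility in the expected cells, drop batch topics and keep broadly open regions separate.
3. Within each set, I will take the caQTLs and the tested, non-associated SNPs. Everything depends on restricting both. Otherwise I would merely rediscover the motifs common in that cell type.
4. I will compute delta = score(more accessible allele) − score(less accessible allele). An absolute value above 2 is my starting definition of altered, but scales differ, so I will vary it.
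5. I will run Fisher's exact test on caQTL status against alteration, correct over every motif and set, and group redundant motifs. A real hit may rest on a few dozen caQTLs, so I must inspect counts before filtering.
6. I will sum each motif's deltas over the set's caQTLs. Positive totals suggest opening, and negative totals suggest closing.
7. I will add the pooled test for broad factors.

For each hit, the affected regions should be preferentially open in cells expressing a candidate factor. Naming the protein will still take binding or perturbation data, and I cannot recover caQTLs missed in bulk. Evidence for the size of the gain is thin, so I will compare against a covariate-matched pooled test myself.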